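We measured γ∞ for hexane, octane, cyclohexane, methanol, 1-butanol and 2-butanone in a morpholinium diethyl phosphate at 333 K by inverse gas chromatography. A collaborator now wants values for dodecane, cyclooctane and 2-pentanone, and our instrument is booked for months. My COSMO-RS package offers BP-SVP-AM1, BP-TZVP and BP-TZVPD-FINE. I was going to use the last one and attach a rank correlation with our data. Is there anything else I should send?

Run your measured solutes through all three levels first, and pick a winner for each chemical family. Compute e = ln(predicted/measured), then send mean(e) and √mean(e²) for every family. The first shows the direction of the bias, and the smallest value of the second identifies the level to use. A rank correlation can look excellent even when values are out by an order of magnitude.

For a fair comparison, generate every molecule and ion at the matching level, which for BP-SVP-AM1 is a BP/SVP COSMO single point on an AM1 geometry. If you model the ions separately, make sure γ∞ gets halved exactly once, by you or by the package.

I would expect the budget level, BP-SVP-AM1, to win for dodecane and cyclooctane while still underpredicting. BP-TZVP usually underpredicts more, and FINE makes alkanes around ten times too large. FINE should win for 2-pentanone, as it handles ketones, alcohols and ethers well. Reports from different labs conflict, however, so let your measurements settle it. Tell your collaborator to allow for a residual factor of about two.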